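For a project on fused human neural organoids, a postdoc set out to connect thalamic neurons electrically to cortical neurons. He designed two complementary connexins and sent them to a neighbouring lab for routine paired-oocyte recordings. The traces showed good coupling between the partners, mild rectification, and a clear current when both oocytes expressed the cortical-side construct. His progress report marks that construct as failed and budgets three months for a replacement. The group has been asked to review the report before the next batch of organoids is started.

The report declares failure before the deciding experiment has been done. The traces establish self-coupling in frog oocytes, but an engineered connexin can behave that way and show none detectably in mammalian cells. The cause is unknown, and the evidence is too narrow to give odds for this construct. Testing it could nevertheless save the three months. The existing traces remain useful for describing gating and rectification.

He should first fuse the connexins to green or far-red fluorescent proteins, transfect separate HEK293FT populations and plate them together. Cells swallow docked junctions and so pick up their neighbour's colour. With doublets removed, the flow cytometry score is 100 times the number of dual-labelled cells divided by the number transfected. Each construct needs about six replicates with itself, its partner, Cx36 and Cx43. Incompatible pairs generally score a few percent and compatible ones upwards of about ten, although his own incompatible controls must set the baseline. Microscopy should confirm delivery to the membrane.

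He should then measure currents in cells lacking both Cx43 and Cx45, because ordinary HEK coupling could hide a leak. About ten pairs per condition is a starting point. Both cells are held at −45 mV while one is stepped from −160 to +70 mV. Current at the largest voltage difference is compared with untransfected knockout pairs using multiplicity-corrected rank-sum tests.

These results should settle the budget. If the partners couple, neither self-pairing exceeds background, and the uncertainty excludes consequential leakage, he should keep the design despite the oocytes. If unwanted coupling appears here too, replacement is warranted.

The organoid experiment should include untreated fusions, the intended pair, and each construct alone on both sides. Only the intended pair should alter activity. Network readouts can overlook weak coupling, so paired neuronal recordings are needed if that would confound the work. Coassembly with native Cx36 remains untested by the docking screen.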